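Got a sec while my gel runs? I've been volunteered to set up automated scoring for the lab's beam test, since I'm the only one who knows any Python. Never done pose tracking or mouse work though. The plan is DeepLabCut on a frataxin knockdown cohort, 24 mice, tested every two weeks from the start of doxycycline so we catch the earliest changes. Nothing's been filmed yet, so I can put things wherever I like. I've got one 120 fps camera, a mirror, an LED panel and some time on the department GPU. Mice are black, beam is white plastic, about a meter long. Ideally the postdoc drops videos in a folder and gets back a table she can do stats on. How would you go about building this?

I'd have DeepLabCut track the paws and body, then use a short script to count hindfoot slips, time the crossings and flag crawling. Get the filming right first. Fix the camera side-on at beam height, covering the middle 60 to 80 cm, with the mirror angled to show the far feet, clear of where a mouse could fall. Use a matte, light gray background that contrasts with both mouse and beam. Lock focus and exposure at about 1/1000 s, and check for LED flicker. If the paws are under roughly ten pixels across, frame a shorter stretch.

Pilot on spare mice, then train the cohort for two or three days and film a baseline before doxycycline starts, because you can't get that later. Use several beam widths if you can, say 12, 10, 8 and 6 mm, since early deficits may show on only some. Ask the postdoc about controls on doxycycline too. Label the nose, tail base, mid-back, belly and four paws in 200 to 300 frames from many animals, deliberately including slips and crawls. Expect to add frames and retrain once impairment appears, then rerun everything with the final model.

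Call a slip when a hind paw drops below a set distance from the beam top for about three frames, ignoring low-confidence points. Tune that distance on 20 or so videos scored blind by hand, and validate on different ones. If it's unreliable, have the script cut out candidate slips for a person to confirm. Manual scoring in BORIS is also realistic for 24 mice.

Classify each run as walked, crawled (belly dragging or paws clasping the sides) or failed, and validate that by hand too. Clasping could fool your slip rule, and impaired mice sometimes crawl as fast as others walk. That varies between labs and lines, so compare crawled and walked times on the same beam.

For the folder, schedule a job that analyzes new videos and writes one CSV row per run, including failures, with mouse, date, trial, beam width, crossing style, crossing time, pauses, slips and a tracking quality flag. Three runs per beam per session is typical. Agree on filenames now, show an ID card at the start of each clip, and have her log body weights, since these mice can lose weight and that affects performance.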